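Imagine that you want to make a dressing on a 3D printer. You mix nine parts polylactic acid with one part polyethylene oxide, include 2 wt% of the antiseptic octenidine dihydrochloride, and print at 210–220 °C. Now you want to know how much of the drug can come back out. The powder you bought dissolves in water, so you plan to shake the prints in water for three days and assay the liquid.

You will see almost nothing. Yet those same prints release nearly their whole load in three days if the water contains 2 wt% Tween 20, a surfactant. Water alone badly understates what can come out.

Does a wound behave like Tween? That remains an open question, and culture media free only about a tenth or less from this blend. So set up two sets of prints at 37 °C. Shake one in Tween to measure releasable drug, shake the other in a medium suited to the intended use, and report both.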